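What else leaves a sample during a routine step? When a protease is used to harvest cells growing out of heart tissue in serum-free medium, later harvests can collapse. The enzyme probably also removes the dish's adhesive coating, leaving new cells nothing to grip.

Similarly, the bacterial complex formate hydrogenlyase, purified under an oxygen-free atmosphere containing hydrogen, keeps its hydrogenase activity but loses nearly all of one loosely attached subunit, possibly because hydrogen weakens the contact. Both procedures do their jobs while apparently shedding something weakly held.

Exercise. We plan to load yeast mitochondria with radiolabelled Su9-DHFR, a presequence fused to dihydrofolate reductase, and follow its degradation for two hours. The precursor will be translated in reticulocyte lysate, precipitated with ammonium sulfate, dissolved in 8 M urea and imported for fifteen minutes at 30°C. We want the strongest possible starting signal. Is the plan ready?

Solution. The precursor is separated from its lysate and unfolded, which weak partners are unlikely to survive. Lysate targeting factors correspond to the coating and the subunit. Their loss is probably why this treatment can lower import with strong presequences such as Su9, leaving less signal to follow.

Change the preparation before running it. Keep the precursor in undiluted lysate and add it last to mitochondria prewarmed with 2 mM ATP and 2 mM NADH. Titrate lysate and mitochondria until the imported signal plateaus. Use urea only if a split translation shows that it yields more protease-protected mature protein.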